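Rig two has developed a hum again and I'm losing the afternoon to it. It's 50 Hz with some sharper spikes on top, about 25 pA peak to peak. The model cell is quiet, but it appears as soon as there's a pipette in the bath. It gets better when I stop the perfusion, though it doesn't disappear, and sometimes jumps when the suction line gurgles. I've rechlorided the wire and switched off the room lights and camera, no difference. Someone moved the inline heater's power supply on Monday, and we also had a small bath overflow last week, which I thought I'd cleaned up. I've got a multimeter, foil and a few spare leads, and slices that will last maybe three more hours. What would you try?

My bet is a salt bridge left by the overflow, connecting the bath to the stage or heater and making a ground loop, with the perfusion lines adding pickup. The moved power supply is next, especially for the spikes. The quiet model cell largely clears the amplifier and headstage.

Keep the slices in their holding chamber, put a pipette in the bath, and watch the trace as you try these, quickest first:

- Unplug the heater supply at the wall and disconnect its lead to the heater, since switching off may not be enough. If that helps, return it to its old position and socket, away from the headstage cable.
- Check for the salt bridge. Lift out the pipette, remove the bath reference, and disconnect the fluid lines, then measure resistance from the bath fluid to the stage. It should read open circuit. Keep the meter off the headstage input. If it conducts, remove the chamber, rinse underneath with distilled water, follow with 70% ethanol on the metal, and dry thoroughly. Regrease the coverslip if it leaks.
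- Break the fluid paths. Put a drip chamber in the inflow, and adjust the suction tip to draw air and liquid steadily, since gurgling makes and breaks a connection to the waste. Empty the trap and stand it on dry plastic.
- Check the reference lead. It should read about an ohm or less while you wiggle it, unplugged. Saline can corrode the joint, which rechloriding won't fix, so swap it if doubtful.
- Shield what remains. Wrap foil around the tubing near the chamber and ground it with one lead to the common ground point. The bath itself should be grounded only through the headstage reference.

Give this thirty minutes. If it still hums, move to another rig if one is free, or bypass the heater and record at room temperature with a low bath and about 1.5 to 2 mL/min flow, if the experiment allows. Large evoked responses or firing patterns may still be usable, but leave minis for another day.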